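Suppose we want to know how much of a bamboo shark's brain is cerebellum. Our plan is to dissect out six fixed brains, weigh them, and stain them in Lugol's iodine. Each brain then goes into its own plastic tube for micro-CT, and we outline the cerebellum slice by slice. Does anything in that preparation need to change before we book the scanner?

Think about what will be in the beam. With a whole head, you would consider the eye lenses, which stain strongly with iodine and can cause artefacts, at least on anecdotal evidence from goldfish and bamboo sharks. You would remove them before staining or, if the eyes mattered, scan a stained spare head with and without them. But our brains are dissected out, so no lens ever enters the scanner. There is nothing extra to remove or test. Stain the brains, scan them, and measure the cerebellum as planned.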